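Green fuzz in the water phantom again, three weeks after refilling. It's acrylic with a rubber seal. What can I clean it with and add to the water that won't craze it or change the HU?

Clean it with washing-up liquid followed by dilute bleach, then refill with distilled water and a little copper-free polyquat pool algaecide. The fuzz is almost certainly algae, and such quick regrowth suggests that it's surviving around the seal.

1. Drain it, remove the seal and plug, and wash everything in lukewarm soapy water with a soft brush, especially the groove. Rinse well.
2. Fill with plain household bleach diluted 1 in 50 for 10 to 15 minutes, then rinse until the smell has gone. Give the seal only a few minutes, or replace it if it's cracked or stained.
3. Refill with distilled water and algaecide at the label dose, typically around 10 mg per litre of active ingredient, which is far too little to shift the HU. A 1 in 100 dilution makes it easier to measure.
4. Let it stand overnight, clear the bubbles, and scan to check that it's within a couple of HU of your baseline.
5. Store it in the dark. This helps most of all, because algae need light.

Keep alcohol, acetone, glass cleaner and hot water away from it, as they can craze acrylic, and don't leave bleach in, as it attacks rubber. If the manufacturer specifies an additive, use that instead. If it forbids them, use plain distilled water and change it monthly, or store the phantom dry.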